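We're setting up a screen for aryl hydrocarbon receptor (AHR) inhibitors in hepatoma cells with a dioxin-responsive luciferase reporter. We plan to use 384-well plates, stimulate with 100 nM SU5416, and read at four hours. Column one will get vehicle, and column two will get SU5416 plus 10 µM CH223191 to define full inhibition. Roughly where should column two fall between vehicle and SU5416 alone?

You are fixing one end of a scale with a reference inhibitor, while choosing the stimulus separately. A reference that performs well against its customary stimulus can perform badly against a substitute. Having far more inhibitor than activator is little comfort, since the activator may be very potent or simply insensitive to that inhibitor.

SU5416 binds AHR at low nanomolar concentrations, and CH223191, though effective against TCDD, can leave its response largely intact. The mechanism hasn't been established. I would plan for column two to sit near SU5416 alone, retaining perhaps 80 to 100% of the induction, although that is a guess and not a measured range. Your assay window would nearly vanish, and you might discard a sound reporter as not responding through AHR.

Not every lab sees this, so spend one plate finding out. Titrate CH223191 against 100 nM SU5416 and against 1 nM TCDD. Also titrate SU5416 to below its EC50, with and without 10 µM antagonist. If only TCDD is well inhibited, define the bottom of your scale with the vehicle wells, and verify that the SU5416 signal needs the receptor by comparing AHR-deficient with wild-type cells.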